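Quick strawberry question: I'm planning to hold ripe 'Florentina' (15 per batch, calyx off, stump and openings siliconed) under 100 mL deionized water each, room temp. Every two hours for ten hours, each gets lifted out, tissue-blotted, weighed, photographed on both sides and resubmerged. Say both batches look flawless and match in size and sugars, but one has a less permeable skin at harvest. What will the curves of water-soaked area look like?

Let's follow the water from the beaker to the photograph. Deionized water is drawn in by the fruit's solutes, and with size and sugars matched, we have roughly the same area and driving force in both batches. The silicone closes the shortcut at the stem end, so uptake depends mainly on the skin. Once inside, water first swells cells, adding weight without any visible symptom. As microcracks extend and cells burst, sap floods the air spaces and we see translucent patches. Released acids damage neighbouring cells, so the patches spread. Some solute escapes into the bath, but far too little in 100 mL to remove the osmotic gradient.

Could soaking and handling erase the difference present at harvest? Wetting and swelling do create new microcracks, and blotting could add some. To merge the curves, though, that damage would have to dominate uptake early in both batches. Five gentle blottings are unlikely to do that, and cracking driven by swelling starts sooner in the more permeable fruit, which tends to reinforce its lead.

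Then we ask what our measurements leave behind. Blotting removes surface water, the balance reports uptake minus leakage, and two photographs miss deep damage and foreshorten patches at the edges. With similarly sized fruit, these losses are similar in both batches and shouldn't change their order.

So we draw two curves that start at zero, stay low through a lag, and then climb. The less permeable batch has the longer lag and probably the shallower rise, leaving it with less soaked area at each reading once symptoms begin. Both may eventually become S-shaped and converge as unaffected skin runs out, but we needn't see that within ten hours. If we replot soaked area against water gained, the curves should lie much closer together, because the tighter skin mainly delays reaching a damaging amount of water.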